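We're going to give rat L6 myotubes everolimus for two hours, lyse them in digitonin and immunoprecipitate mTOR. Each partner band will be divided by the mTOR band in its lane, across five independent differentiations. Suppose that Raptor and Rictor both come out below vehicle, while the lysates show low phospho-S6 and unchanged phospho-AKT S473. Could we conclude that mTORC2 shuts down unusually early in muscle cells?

Uneven capture would be most people's first objection, but dividing by precipitated mTOR accounts for that. My concern is the step from how much of a complex you retrieve to how well it was working. Retrieval depends on contacts surviving detergent and washes, whereas output in the cell depends on the enzyme, its opponents and feedback. Either can change alone.

Your Rictor band measures retrieval. Reading it as activity would have you announcing a shutdown that your AKT blot doesn't support.

Nor would the pattern be peculiar to muscle. In refed mouse fibroblasts, two hours of everolimus reduces recovery of both partners while sparing phospho-AKT, by an unresolved mechanism. To establish it in myotubes, precipitate Rictor and blot for mTOR, which should also fall. If it does, write that everolimus reduces recoverable mTOR-Rictor association with S473 phosphorylation preserved. Claim neither lost signaling nor dissociation in living cells, since weakened complexes may separate only during lysis.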